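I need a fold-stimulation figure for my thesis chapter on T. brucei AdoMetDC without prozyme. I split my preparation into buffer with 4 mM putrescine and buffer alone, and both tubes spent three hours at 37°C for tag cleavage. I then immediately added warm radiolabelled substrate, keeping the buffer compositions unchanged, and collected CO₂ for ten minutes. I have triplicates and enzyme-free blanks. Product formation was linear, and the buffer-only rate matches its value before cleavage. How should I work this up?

You can take the ordinary ratio from the data you have.

The concern with this enzyme arises when it first encounters putrescine at the start of a short assay. Activation appears to build slowly even at millimolar concentrations, so such an assay can understate it. The usual remedy is to give both arms about two hours at 37°C before substrate. Your cleavage step already supplied that exposure, with putrescine present and the control treated alike. Your unchanged basal rate also shows that decay of the control has not inflated the ratio.

1. Subtract the matching blank from each count.
2. Convert counts to product using the counting efficiency and the substrate's specific radioactivity, then divide by reaction time and enzyme amount.
3. Divide the mean rate with putrescine by the mean rate without it.
4. Estimate the ratio's relative standard error by adding the two squared relative standard errors and taking the square root.

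Report the substrate concentration and the cleavage conditions alongside the result. No further incubation or repeat experiment is needed.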